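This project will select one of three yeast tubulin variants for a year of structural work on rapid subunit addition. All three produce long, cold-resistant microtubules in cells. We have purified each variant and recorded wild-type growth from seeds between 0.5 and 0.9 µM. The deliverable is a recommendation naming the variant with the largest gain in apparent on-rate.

The obvious screen would rank all three by speed at 0.7 µM. That could eliminate the best candidate, since a strongly assembling variant may polymerize in solution there and yield no measurable seeded growth.

We will instead titrate each pure variant from 0.9 down to 0.1 µM, then measure several concentrations wherever its seeds elongate cleanly. We will fit speed against concentration as v = kC − b and rank variants by k relative to wild type, with uncertainty from independent repeats. This comparison requires no shared concentration.

A variant that fails throughout will be mixed equally with wild type and compared with pure wild type at totals of 0.5, 0.7 and 0.9 µM. We will conclude that it contributes if the mixtures grow and a 0.45 µM wild-type control does not. This fallback has had little testing, so we will check that it reproduces.

Mixture slopes will stay outside the ranking, because one ratio cannot establish pure-protein kinetics. Any such variant will be listed as unresolved, and our selection will then be provisional.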